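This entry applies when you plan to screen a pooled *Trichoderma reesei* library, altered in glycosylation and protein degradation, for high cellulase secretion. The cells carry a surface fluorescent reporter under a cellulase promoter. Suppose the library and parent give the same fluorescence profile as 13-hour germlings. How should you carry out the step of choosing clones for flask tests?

1. Keep the library, since matching germlings can conceal hypersecretors. The evidence comes from one strain and reporter, so your timing may differ.
2. Grow fresh spores for 24 hours in minimal medium with 2% glucose. Include a marker-matched parent, because a restored marker might itself affect performance.
3. Transfer one-tenth volume to minimal medium with 2% microcrystalline cellulose for 72 hours at 160 rpm. This samples production conditions, where differences can emerge.
4. Digest at 30 °C in osmotically stabilized buffer with 10 mg/mL lysing enzymes and 1 mg/mL cellulase, then filter. This releases sortable protoplasts, which can remain fluorescent.
5. Sort the brightest singly into minimal medium with 2% glucose and 1 M sorbitol. Collect triple your need, as about two-thirds can be lost.
6. Regenerate for 96 hours at 28 °C, then plate on potato dextrose agar.
7. Assay endoglucanase per unit of mycelial protein after five days in cellulose flasks, because brightness does not prove secretion. Include random clones, since sorting has no proven advantage over them. Keep only clones that beat the matched parent.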